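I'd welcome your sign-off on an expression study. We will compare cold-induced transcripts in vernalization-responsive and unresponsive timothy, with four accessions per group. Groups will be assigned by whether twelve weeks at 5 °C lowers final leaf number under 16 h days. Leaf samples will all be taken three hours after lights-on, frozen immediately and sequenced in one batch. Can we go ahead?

Daily rhythms in expression would be most reviewers' first worry, but your fixed sampling hour deals with them.

My concern is that the groups are defined by a marker of the phenotype. If the marker can remain unchanged in true responders, the negative group fills up with positives. The real contrast is then diluted, however precise the later measurements are.

Your marker works in winter cereals, but in timothy a low leaf count needn't mean an early switch to flowering. Non-flowering plants can have few leaves too, possibly because their growth stalls. Several of your "unresponsive" accessions could be strongly responsive, and you might dismiss relevant transcripts because they change in both groups.

Unchanged leaf number doesn't establish that a timothy accession is unresponsive, so assign the groups by flowering before you pay for sequencing. Grow chilled and unchilled plants side by side at 15–20 °C for about 100 days, recording when and how many head. Separate generative tillers from vegetative and merely elongating ones, opening the apex where necessary. Admit an accession to the negative group only if it heads just as fast and fully without cold, and confirm that in a second run. You may need extra candidates to find four.

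Use 16 h for both phenotyping and warm growth in the expression work, and state it. Northern types can be cold-requiring there yet flower unchilled at 20 h.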